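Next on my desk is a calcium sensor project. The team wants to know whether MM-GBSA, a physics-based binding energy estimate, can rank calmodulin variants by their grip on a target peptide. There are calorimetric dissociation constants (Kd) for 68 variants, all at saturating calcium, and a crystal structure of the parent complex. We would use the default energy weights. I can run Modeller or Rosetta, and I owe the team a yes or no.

The natural first move is to run everything through Modeller, score it and answer from that correlation. But a no could then be down to my models. In VRC01 antibody complexes, the builder changes how well several fixed-weight scores perform, MM-GBSA among them, and FoldX's correlation with affinity is around twofold higher with Rosetta than with Modeller. Whether calmodulin is as sensitive is an open question, so I'll find out before throwing away a possibly useful score.

I'll pick 52 variants across the Kd range and lock away 16. Both programs will make ten models per variant from the parent structure, followed by identical minimization and scoring preparation. I'll compare mean scores with ΔG = RT ln Kd and watch the correlation as models accumulate. If it is still growing at ten, I'll make twenty.

A few extreme binders could fake a lead, so I'll bootstrap over variants to bracket the difference. Too wide a bracket means more calorimetry. A clearly negligible difference means the cheaper builder, with a new score if neither works. Given a clear lead, I'll test that builder with MM-GBSA on the 16 and, if it holds, say yes to the pair.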